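Assay heterozygotes when driving HSNs with an integrated optogenetic transgene

In C. elegans egg-laying experiments, a homozygous integrated channelrhodopsin transgene can disrupt development of the HSN neurons it is meant to activate. Some homozygotes have abnormal HSNs and a small percentage are visibly egg-laying defective, whereas heterozygotes have normal-looking HSNs, although this rests on bench observation rather than counts. The usual safeguard is to put the same transgene in mutants and controls, but that cancels a side effect only if it acts equally in both backgrounds. Whether any mutant is more susceptible is unknown. In one that is, a developmental defect could pass for a signaling defect.

A workable solution is to assay heterozygotes. For each genotype, build two strains, one homozygous for the transgene and one lacking it, both homozygous for lite-1 and all other mutations in the experiment. Culture at 20°C, mate transgenic males to nontransgenic hermaphrodites, and pick progeny carrying the transgene's fluorescent marker. Make fresh crosses each time, because selfing regenerates homozygotes.

Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, seed 200 μl per 60 mm NGM plate, and grow for 24 hours at 25–37°C. Prepare no-retinal controls too. Transfer late L4 hermaphrodites, and 24 hours later count eggs laid during 60 seconds of 470 nm light at 3.2 mW/cm². One copy is enough to evoke laying reliably in control animals.

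Using homozygotes and discarding visibly egg-laying-defective animals before stimulation is also workable. However, that screen is confounded when the mutation itself causes egg retention.

The cause of the HSN defect is unknown. Excess expression and a recessive mutation at or near the insertion site are both possible, and using heterozygotes addresses either.

For a different transgene or an unexpectedly weak response, look at HSN morphology in unselected animals of the genotypes you assay. If the transgene leaves HSNs abnormal even in heterozygotes, change the transgene.

The difference between one and two copies is known for wzIs30, an egl-6p::ChR2::YFP integrant. Bench experience also points to similar defects with HSN-expressed transgenes in nlp-3 mutants. Other insertions, opsins and neurons are untested, so assume neither safety nor damage. With this integrant, assay heterozygous cross progeny by default.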